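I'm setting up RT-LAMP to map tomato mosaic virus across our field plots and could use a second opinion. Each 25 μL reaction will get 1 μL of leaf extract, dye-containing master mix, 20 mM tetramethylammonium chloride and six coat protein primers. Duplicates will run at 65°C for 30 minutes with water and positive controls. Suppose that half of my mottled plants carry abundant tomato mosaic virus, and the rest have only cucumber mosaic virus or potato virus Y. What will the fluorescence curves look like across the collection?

The amount of target is strongly in your favour. Heavily infected leaf holds roughly 0.1 to 1 mg of tomato mosaic virus per gram, so 1 μL of a tenfold extract carries around 10⁸ to 10⁹ genomes. LAMP typically needs only hundreds to thousands. Even if just 1% of the RNA is accessible, you have ample margin. Sap inhibitors are diluted another 25-fold in the reaction, and 20 mM tetramethylammonium chloride is a modest dose that may slow amplification slightly while discouraging nonspecific priming.

Cross-reaction would require several primer sites to match in the correct arrangement. That deserves a sequence check against tobacco mosaic and tomato brown rugose fruit viruses before wider mapping, because they are close relatives. However, your other plants contain only cucumber mosaic virus or potato virus Y, whose coat protein genes are unrelated, so it should not affect this collection. Primer-only amplification usually appears later than 30 minutes with a sound primer set, and your water controls will check that.

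The high titre does make carryover worth guarding against, since one nanolitre of positive extract could contain 10⁵ genomes or more. Fresh blades and grinding bags, and keeping finished tubes closed, should control it. A healthy leaf processed among the samples would reveal transfer that a water control misses.

I would expect two clearly separated groups. The tomato mosaic half and the positive control should give steep sigmoidal curves, rising at roughly 5 to 15 minutes and levelling off before 30, with duplicates close together. Their plateaus will be similar because reagents or dye become limiting, so final brightness will not measure viral load. The cucumber mosaic and potato virus Y samples should stay at baseline with the water controls, despite their mottling.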